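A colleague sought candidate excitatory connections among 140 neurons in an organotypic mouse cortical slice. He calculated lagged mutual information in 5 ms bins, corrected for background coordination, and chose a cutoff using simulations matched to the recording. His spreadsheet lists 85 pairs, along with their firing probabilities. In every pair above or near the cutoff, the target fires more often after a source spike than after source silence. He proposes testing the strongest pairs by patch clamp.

Most people would start with the highest scores, and here that is right. Such rankings mislead when anticorrelated, mostly unconnected pairs crowd the top, because mutual information also rewards predicting silence. One then keeps only pairs that correlate positively at an appropriate lag. His spreadsheet, however, shows that source spikes predict increased firing in every pair above or near the cutoff. Those correlations are already positive, so filtering by sign would remove none of them. He should proceed with the patch recordings, treating the pairs as candidates until confirmed.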